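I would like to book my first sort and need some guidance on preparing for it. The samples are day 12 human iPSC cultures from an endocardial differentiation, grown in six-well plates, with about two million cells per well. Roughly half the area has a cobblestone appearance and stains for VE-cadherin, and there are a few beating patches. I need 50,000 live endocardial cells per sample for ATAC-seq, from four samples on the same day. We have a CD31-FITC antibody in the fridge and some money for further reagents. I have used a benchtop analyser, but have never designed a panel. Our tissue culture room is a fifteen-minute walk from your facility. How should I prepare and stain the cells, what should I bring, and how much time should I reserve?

Reserve three hours, including setup, and request a 100 µm nozzle with chilled collection. Book a one-hour pilot with a spare well first, ideally taking it through to libraries.

I'd use your CD31-FITC, if it is validated for human flow cytometry, with CD144-PE-Cy7, LEPR-PE, CLDN5-APC and DAPI. CD31 and CD144 also capture vascular endothelium, which would blur your ATAC profile. LEPR is enriched in endocardium, while CLDN5 marks vascular cells. Buy antibodies against extracellular epitopes and test CLDN5 on live vascular cells, since many clones bind its cytoplasmic tail. This gate isn't established across lines, so check by qPCR that your pilot cells have more ADGRG6 and less PDGFB than the CLDN5+ fraction.

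1. Start two hours before your slot. One well per sample should be enough, plus one for controls.
2. Rinse with PBS and add 1 mL Accutase for 10 to 15 minutes at 37°C. Avoid trypsin, which can strip CD144. Pipette gently and leave stubborn beating clumps behind.
3. Dilute in cold sort buffer (calcium- and magnesium-free PBS, 1% BSA, 25 mM HEPES and 1 mM EDTA), then spin at 300 g for five minutes.
4. Stain in 100 µL per million cells for 30 minutes on ice in the dark, starting with the suppliers' recommended amounts.
5. Wash, resuspend in 0.5 mL and pass through a 35 µm strainer cap.
6. Prepare unstained cells, each single stain, and four controls each omitting one antibody. Include some heat-killed cells in the DAPI-only tube.

The walk is fine with tubes on ice in a closed, dark carrier. Bring spare buffer and strainers, DAPI to add on arrival at about 0.5 µg/mL, and BSA-coated 1.5 mL collection tubes containing 300 µL of buffer without EDTA. Please complete any biosafety paperwork beforehand.

We would gate live, single CD31+ CD144+ cells, then collect the LEPR+ CLDN5− fraction, allowing about 20 minutes per sample. If LEPR resolves poorly, take the CLDN5− endothelium and confirm LEPR by qPCR. Aim to collect 100,000, since sorter counts overestimate recovery, then recount and take 50,000. If the pilot yield is low, pool two wells per sample.

Keep the cells unfixed, and have your ATAC buffers and a chilled centrifuge waiting so you can start nuclei preparation as soon as you return.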